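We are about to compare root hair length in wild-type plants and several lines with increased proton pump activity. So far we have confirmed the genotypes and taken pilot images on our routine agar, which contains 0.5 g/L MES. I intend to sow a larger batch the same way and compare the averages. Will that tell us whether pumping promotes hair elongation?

It could give you the opposite of the right answer. Strongly pumping roots acidify routine agar enough to stunt their own hairs, and a larger batch would repeat that bias.

Sow every line on both your routine medium and a version with 10 mM MES (1.95 g/L anhydrous), each at pH 5.7. Measure at one age, with seedlings or plates as replicates, and test whether each line's difference from wild type depends on the buffer. A shortfall that disappears or reverses with stronger buffering points to acidification of the medium.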